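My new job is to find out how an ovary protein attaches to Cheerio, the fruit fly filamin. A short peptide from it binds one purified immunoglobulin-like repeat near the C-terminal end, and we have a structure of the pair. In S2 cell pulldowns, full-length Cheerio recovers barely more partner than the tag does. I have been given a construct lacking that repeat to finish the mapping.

What stands out is that the isolated repeat binds while the whole protein hardly does. Filamin repeats in this region can mask one another, so wild-type may be mostly closed. Below saturation, I can approximate recovery by adding up accessible fraction over dissociation constant for every site. The deletion subtracts one term but might enlarge several, giving a stronger band than wild-type. Destabilising the repeat could do likewise.

First I will check whether the deletion borders a masking contact. If so, with a closed protein and other plausible sites, I favour a gain. A lone site would give a loss, and an already open protein would give the same or less.

Next I need a partner with its motif deleted. That tests necessity at every repeat without disturbing Cheerio.

To find other sites, I will pair the motif with each repeat in AlphaFold Multimer, stitching together any interrupted domain with structural guidance. I want low interchain predicted aligned error and five top models that agree. Unless a known binder scores clearly better than a known non-binder, I won't rely on it.

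Then come pulldowns with short, unmasked fragments covering the known repeat, the candidates and one predicted negative. A piece with several repeats only narrows things to a region, and one with the dimerising repeat could bring along native Cheerio.

I will compare the full-length constructs at least three times, as partner per captured bait. With wild-type so near background, fold changes will mean little.

If binding survives or rises and other repeats bind alone, I will conclude that there are extra sites and keep our structure. The motif deletion should erase any rise. Opening remains a guess, since competition from native Cheerio could also lower the baseline. I will check it using a separate activating mutation, both alone and combined with the repeat deletion.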